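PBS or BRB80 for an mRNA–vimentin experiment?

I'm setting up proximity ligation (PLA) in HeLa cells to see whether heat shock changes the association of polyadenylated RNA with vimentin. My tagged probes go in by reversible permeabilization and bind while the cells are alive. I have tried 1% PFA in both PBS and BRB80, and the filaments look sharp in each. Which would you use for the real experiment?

Use methanol for 10 minutes followed by acetone for 2 minutes in place of either PFA recipe. Start once the cells have had 15 minutes in medium after probe delivery. The usual practice is undiluted solvent at −20 °C and three PBS washes afterward.

Your probes find their targets before fixation, so the fixative should serve vimentin detection. Both of your buffers tend to give fewer PLA puncta than the solvents do, and methanol brings no detectable drop in probe signal. Sharp filaments cannot settle the matter, because preparations that stain alike can differ in ligation signal.

How much you gain is uncertain, as little is known across antibodies or about 4% PFA. Find out with a repeated, side-by-side PLA on around 30 cells per fixative. Titrate antibodies starting two- to twentyfold more dilute than for staining, and normalize whole-cell puncta counts to probe volume. Give each fixative an untagged-probe control and an acrylamide control (6 mM for 4 hours). Go with the strongest specific signal, provided probe volume and filament structure hold up.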